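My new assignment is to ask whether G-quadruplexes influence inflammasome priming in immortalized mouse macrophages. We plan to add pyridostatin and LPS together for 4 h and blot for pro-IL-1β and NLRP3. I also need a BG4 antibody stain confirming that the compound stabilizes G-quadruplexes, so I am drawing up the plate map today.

My confirmation needs unprimed cells. LPS given with or before pyridostatin erases the BG4 increase in one such line at least, even though simultaneous dosing still suppresses cytokines. Copying the priming wells could make a working compound look dead.

I will compare 25 µM pyridostatin alone with matched vehicle at 4 h. An increase establishes ligand activity, leaving open whether G-quadruplexes control priming. I will also stain and report LPS with and without drug, however that turns out. The unprimed pair goes on the plate map first.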